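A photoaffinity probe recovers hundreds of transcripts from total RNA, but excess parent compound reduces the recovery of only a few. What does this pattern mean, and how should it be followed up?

Most of those transcripts are probably nonspecifically labelled, reflecting abundance, length or affinity for the tag. The few that compete are your best candidates for saturable binding by the parent, although weak sites can escape competition if its concentration is too low.

- Confirm the candidates by qPCR in independent pulldowns with a parent titration, checking solubility because aggregates can mimic competition.
- Include an inactive analogue as competitor and a tag-only probe to test whether recognition depends on the compound.
- Lower the probe concentration and fragment before capture to reduce background and locate the sites. If the probe carries preinstalled desthiobiotin, try an alkyne version and click the tag on after crosslinking, since the tag or its linker may bind RNA weakly.
- Measure unmodified parent binding to each isolated site by calorimetry or NMR, alongside a site mutant.

Then test engagement and function in cells, where folding and bound proteins differ from those in extracted RNA.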